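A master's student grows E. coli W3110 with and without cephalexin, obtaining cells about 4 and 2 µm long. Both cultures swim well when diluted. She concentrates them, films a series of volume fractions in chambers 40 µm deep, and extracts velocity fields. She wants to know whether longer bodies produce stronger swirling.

**1. The usual approach compares the two wild-type cultures directly. What is its flaw?**

Cephalexin elongation can strongly increase autoaggregation through Antigen 43, the adhesin encoded by flu. The cultures may therefore differ in stickiness as well as length. Cells traveling in clumps could inflate velocity correlations, although the size and direction of the bias are uncertain. Good dilute swimming reveals little, because those cells seldom meet.

**2. What should she do first?**

She should inspect both cultures for clumps at her highest density and longest filming time. If Antigen 43 causes clumping, she should use Δflu for both lengths. She must confirm that the untreated mutant matches its parent in collective motion and chemotaxis, and that elongated mutants swim normally and stay dispersed.

**3. Should she then expect longer cells to swirl more?**

No. At matched volume fraction, she should expect weaker collective motion at this depth and little difference in very shallow chambers. The evidence for that trend is narrow, so she should test it by repeating her series at several heights.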